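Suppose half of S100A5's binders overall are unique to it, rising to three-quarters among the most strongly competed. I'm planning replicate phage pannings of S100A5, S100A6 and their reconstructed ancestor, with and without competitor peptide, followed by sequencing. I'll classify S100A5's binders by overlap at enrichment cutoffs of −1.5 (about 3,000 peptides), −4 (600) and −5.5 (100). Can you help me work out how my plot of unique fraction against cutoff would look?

More negative enrichment means stronger depletion by competitor, so moving from −1.5 to −5.5 selects progressively more strongly competed peptides. Under the supposition, about 1,500 of the 3,000 peptides in the broadest set are unique, compared with about 75 of the 100 in the strictest.

The small final set could shift by chance. Its binomial standard error is roughly four to five percentage points, compared with about two for 600 peptides and one for 3,000. A 25-point rise is around five standard errors, so sampling could move the endpoint noticeably but is very unlikely to create or conceal the trend. The sets are nested, which makes the points correlated without undermining that conclusion.

The definition of overlap also matters. If the cutoff is tightened for all three proteins together, a peptide scoring −5.6 with S100A5 and −5.3 with S100A6 becomes unique despite binding both. That could exaggerate the rise appreciably. Tightening only the S100A5 cutoff, while keeping the binder definition for S100A6 and the ancestor at −1.5, avoids this and matches the stated supposition.

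The plot should therefore climb with stringency, from about 0.50 at −1.5 to about 0.75 at −5.5, with a rough 95% interval of 0.66 to 0.83 at the strict end. The value at −4 is not fixed by the assumptions, but a smooth trend would put it at roughly 0.60 to 0.70. On a conventional numerical axis, with −5.5 on the left, the line will slope downward to the right.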